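Why would a cell barely miss part of its export machinery? I've been reading that SEC23A depletion hardly slows delivery to the surface when cargo is scarce, but clearly does when it is abundant. Its relative SEC23B probably manages the lighter work alone.

My other reading was about adding vessel cells to brain organoids. Dense gel looks poor when tested by itself, but succeeds around an organoid, because it breaks down and leaves the cells on tissue where they can connect. In both cases, an easy test lacks what would bring the effect out.

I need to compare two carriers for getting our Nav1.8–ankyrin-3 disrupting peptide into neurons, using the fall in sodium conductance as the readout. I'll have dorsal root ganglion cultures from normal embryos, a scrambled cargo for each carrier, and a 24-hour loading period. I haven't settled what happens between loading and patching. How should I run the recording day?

My cells will be quiet unless I arrange otherwise, and I want to detect the loss of something they may need only when active. They are my low-cargo cells, or my gel with no organoid. Both carriers could deliver perfectly and I would record two failures.

The analogies can't tell me which stimulus to use, and simply picking cells with big currents isn't an established substitute. What is known is that this disruption reduces conductance after sensitization or injury, and not at rest. Probably protein kinase A sends extra channels to the surface and ankyrin keeps them there.

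So each loaded coverslip gets 250 µM 8-Br-cAMP for 30 minutes at 37°C, then goes straight to the rig in 500 nM tetrodotoxin. I'll stagger them and keep recording windows short and equal, since sensitization may fade. Once unstimulated scramble cells confirm that stimulation raised conductance, I'll score each carrier against its own stimulated scramble.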